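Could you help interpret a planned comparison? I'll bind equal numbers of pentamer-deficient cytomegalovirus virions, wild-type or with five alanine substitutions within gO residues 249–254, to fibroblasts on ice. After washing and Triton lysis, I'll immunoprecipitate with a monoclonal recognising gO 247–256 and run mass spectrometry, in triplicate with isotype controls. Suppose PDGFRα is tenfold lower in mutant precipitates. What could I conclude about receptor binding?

In a co-immunoprecipitation, the amount of PDGFRα you recover depends both on how much is bound to gO and on how much gO the antibody captures. Comparing two viruses therefore requires the antibody to recognise both about equally well.

Your monoclonal recognises residues 247–256, and the mutant changes five of those ten residues. That is very likely to weaken or abolish antibody binding. You would then pull down less mutant gO, and less PDGFRα with it, even if receptor binding were entirely normal. A tenfold drop could easily arise this way, so you could not conclude that the mutation impairs receptor binding. Equal virion input, triplicates and isotype controls don't correct for a difference in capture.

Your mass spectrometry data would help reveal the problem. Compare recovery of gH, gL and gO, using gO peptides outside the mutated region. If these also fall about tenfold, poor recovery of the complex could explain the whole difference. Normalising PDGFRα to gO is of limited use if mutant recovery is close to background.

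I would switch to an antibody against an unaltered epitope, on gH or elsewhere on gO, that doesn't compete with PDGFRα. Confirm that the two virion preparations contain similar amounts of gO and that it is captured equally, then compare PDGFRα per unit of recovered gO. A large drop in that ratio would support a defect in receptor association.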